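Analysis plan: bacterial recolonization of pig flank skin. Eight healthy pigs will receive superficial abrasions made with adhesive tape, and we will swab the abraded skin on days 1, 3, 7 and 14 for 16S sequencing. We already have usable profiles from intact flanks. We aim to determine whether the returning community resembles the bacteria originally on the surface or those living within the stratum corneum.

Reference depth and injury depth will be set separately, because a fresh wound may yield mostly contaminants, exaggerating later distances from baseline. On human upper buttock, bacterial DNA becomes undetectable by about 15 strips, so 10 suits the deep baseline and 15 the wound. Since laboratories report mixed results and pigs may differ, we will first run 16S qPCR after 0, 5, 10 and 15 strips. The deepest level reliably above blanks becomes our deep reference. Each baseline depth gets its own patch on one flank, and each follow-up gets its own previously unswabbed wound on the other.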